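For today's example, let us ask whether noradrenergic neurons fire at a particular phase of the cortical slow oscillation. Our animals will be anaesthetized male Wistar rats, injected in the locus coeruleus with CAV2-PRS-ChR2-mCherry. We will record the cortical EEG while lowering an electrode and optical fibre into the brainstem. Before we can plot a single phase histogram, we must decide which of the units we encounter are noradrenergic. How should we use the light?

Most of you would flash it for a few milliseconds and accept units that spike promptly every time. Those units are well identified. But some opsin-expressing neurons in this nucleus respond slowly and variably, and in the anaesthetized rat some units need a tenth of a second to a full second of light. As a rough figure, drawn from few cells, your rule would cost you a third to a half of the units that light excites.

Why so slow? In slices, cells with big photocurrents fire within milliseconds, whereas those with small ones often need longer pulses. A small current takes longer to charge the membrane, and that is probably what happens in the animal too.

So here is the procedure. First, stain for dopamine β-hydroxylase to establish that expression is confined to noradrenergic cells. Second, find the nucleus by its spontaneous firing and large spikes, lasting at least a millisecond. Third, and this is the step that changes your sample, screen with one-second pulses. Twenty milliwatts at 445 nanometres is a workable start. Keep every unit whose rate climbs above baseline. Fourth, test for locking with pulses of five to a hundred milliseconds, and write down how long a pulse each unit requires.

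We call the slow units provisionally tagged, since a rise in rate could also come through gap junctions, a wider circuit or warming. Labs do not all get the same results here, which gives us our fifth step. Make slices from your preparation and shine the long pulses on labelled cells and their unlabelled neighbours. Were the neighbours excited, you would report the slow units apart. What you expect is excitation of labelled cells alone, and with that in hand you build your phase histograms from both fast and slow units, each marked with its pulse length.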